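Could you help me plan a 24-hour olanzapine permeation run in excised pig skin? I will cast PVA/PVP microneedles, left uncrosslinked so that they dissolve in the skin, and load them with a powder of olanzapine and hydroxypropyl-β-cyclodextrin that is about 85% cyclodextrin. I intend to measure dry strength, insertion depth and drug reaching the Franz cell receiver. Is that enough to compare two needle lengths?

Yes, that plan fits the question. The cyclodextrin content would matter for removal if you were using Gantrez/PEG/carbonate hydrogel needles. Those are supposed to come out whole, yet they leave tips in pig skin after a day under olanzapine tablets with about 80% or more of this cyclodextrin. Your needles are designed to dissolve. Material staying in the skin is how they deliver the dose, so you need no test of intact removal.

Assay the drug content of each design first, since needles of different lengths may carry different amounts. Compress dry arrays at a fixed force and record the loss of height. Then measure insertion depth, using the same application force for both lengths.

For permeation, spread skin from each animal across both groups, hold the receiver at 37 °C, and choose a medium that keeps olanzapine dissolved. Sample through the 24 hours, correcting for the volume you replace. Compare the designs on cumulative delivery per unit area and on the fraction of the load delivered, and go ahead with the formulation you have.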